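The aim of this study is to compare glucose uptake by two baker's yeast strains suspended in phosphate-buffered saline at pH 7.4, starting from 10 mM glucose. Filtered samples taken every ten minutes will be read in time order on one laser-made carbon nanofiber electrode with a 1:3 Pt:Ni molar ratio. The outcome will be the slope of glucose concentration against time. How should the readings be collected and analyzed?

After every scan, we will hold the electrode at −0.2 V versus Ag/AgCl for 60 s, and only then replace the drop. Without this step, these electrodes give progressively less oxidation current despite the negative pulse, and a fading response could be counted as uptake. A hold at 0 or +0.2 V protects them less well.

Filtrates will be diluted fivefold in buffer. On a conditioned electrode, each unstirred 40 µL drop will receive −0.9 V for 20 s and an immediate scan from 0 to +0.8 V and back, starting at 50 mV/s. We will convert R = |anodic current near +0.7 V / cathodic current near +0.5 V| to concentration with standards on that electrode, working between about 0.3 and 4 mM, and correct for dilution.

The loss is known at 10 mM in buffer, and the procedure also works in diluted human serum. For yeast filtrate, we will include interferent controls and repeat a glucose-spiked filtrate throughout, watching raw currents because R can hide losses. We will fit uptake slopes from runs in which that control stays steady.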